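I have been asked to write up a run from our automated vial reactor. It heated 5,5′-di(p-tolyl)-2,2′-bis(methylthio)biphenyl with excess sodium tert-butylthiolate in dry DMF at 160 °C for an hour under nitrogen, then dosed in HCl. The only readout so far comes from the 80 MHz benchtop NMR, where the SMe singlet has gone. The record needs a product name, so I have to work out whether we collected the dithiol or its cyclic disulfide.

Normally I would look for SH and choose between the two, but that assumes both sulfurs stayed. This treatment can remove one, leaving mainly the dibenzothiophene. Precedent is thin, so I will count sulfurs by soft-ionization accurate mass before naming anything. A drop of 62.019 from the starting mass points to the dibenzothiophene, whereas 28.031 fits the dithiol and 30.047 the disulfide. Meanwhile, even the benchtop spectrum may give warning, because ring closure turns the protons beside the biaryl bond into bay protons and moves them well downfield.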